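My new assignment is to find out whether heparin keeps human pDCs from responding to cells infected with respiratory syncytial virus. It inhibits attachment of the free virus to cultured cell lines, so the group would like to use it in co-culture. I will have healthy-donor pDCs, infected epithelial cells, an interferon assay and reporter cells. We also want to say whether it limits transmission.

Above all, I need to measure interferon and transmission separately, each with and without heparin. The free-virus result cannot answer either question. With an HTLV-1-infected line, 50 U/mL heparin raises pDC interferon and contacts without detectably changing transmission, even though that virus attaches to heparan sulfate. Nobody has established why. Whether my virus behaves similarly is open, so I won't predict a direction.

Before ordering anything, I'll check each inhibition result we are relying on for the form of virus and the time the reagent went in.

For interferon, every donor will supply both untreated wells and a heparin dose series. I can start from the HTLV-1 setup of 20,000 cells of each type, harvested at 20–24 hours, and check that it suits epithelial cells. The reporter assay will run alongside at matching doses.

Both assays need a known inhibitor, or a flat result will tell me little. The envelope's receptor-binding domain does that job for HTLV-1. I need one suited to my virus, and I must confirm that it lowers both readouts with infected cells.

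I'll also give pDCs a TLR7 agonist in the presence and absence of heparin. A shift there would make me suspect that heparin acts on the pDCs themselves.

Contacts get their own low-adherence plate, starting with 100,000 fluorescent infected cells and 40,000 pDCs for 4–5 hours. After fixation and CD123 staining, I'll use imaging flow cytometry to calculate conjugates / (conjugates + single cells). I'll keep comparisons within one line, since a stickier line need not induce more interferon.

I will report blocked sensing only if interferon drops with the agonist response preserved, and blocked transmission only if transmission drops. If my control lowers an outcome and heparin doesn't, I won't use that dose of heparin to block it.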